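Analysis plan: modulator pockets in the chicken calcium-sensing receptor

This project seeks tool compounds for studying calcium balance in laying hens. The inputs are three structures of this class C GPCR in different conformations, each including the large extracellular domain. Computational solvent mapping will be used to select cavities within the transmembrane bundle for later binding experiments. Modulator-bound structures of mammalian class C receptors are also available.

Selection will depend on within-structure rank. The conventional FTMap criterion of 16 clusters will not be used, because it derives from soluble proteins and excludes many GPCR allosteric pockets that bind potent compounds. No smaller cutoff will replace it, as none is validated.

Each seven-helix domain will be extracted, repaired for missing side chains, and analyzed with FTMap and FTSite. A cavity will qualify by placing in the top three of either output for any conformation. Before exclusion, its hot spots with centers within about 5 Å will be summed and reranked. Cavities rescued this way will be labeled, since evidence for summing is limited. Orthosteric and lipid sites will be identified by overlaying bound molecules.

Deep class C pockets can fall a few places below third. We will therefore first map the mammalian structures without their modulators, define recovery as a hot spot within 5 Å of the ligand position, and extend the rank limit if needed.

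Qualifying cavities will be reported as unconfirmed candidates. No conclusions will be drawn about membrane-exposed surfaces.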